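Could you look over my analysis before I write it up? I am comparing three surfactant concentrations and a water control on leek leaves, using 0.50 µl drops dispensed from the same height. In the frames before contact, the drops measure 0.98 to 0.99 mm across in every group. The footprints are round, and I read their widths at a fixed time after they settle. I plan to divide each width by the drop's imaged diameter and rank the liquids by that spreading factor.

Your plan is sound. The spreading factor misleads when surfactant drops carry air bubbles, which enlarge the imaged diameter without adding liquid and can depress the scores of stronger solutions. You would see that as drops larger than their volume allows. For 0.50 µl, the expected diameter is (6V/π)^(1/3) = 0.985 mm, and yours measure 0.98 to 0.99 mm in all groups, including water. Your denominator therefore represents the liquid.

Go ahead and calculate β = D/D₀ for each drop, where D is the settled width and D₀ is the imaged diameter. Summarise each liquid with a mean and confidence interval, treating the leaf as the replicate if several drops shared one. Then rank by β. With equal starting diameters and round footprints, a higher β means a larger wetted area.

In the write-up, give the volume, height and reading time, and show the change between neighbouring concentrations so readers can see whether the benefit levels off. Keep your conclusion to single-drop spreading on leek, since you have not measured spray retention.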